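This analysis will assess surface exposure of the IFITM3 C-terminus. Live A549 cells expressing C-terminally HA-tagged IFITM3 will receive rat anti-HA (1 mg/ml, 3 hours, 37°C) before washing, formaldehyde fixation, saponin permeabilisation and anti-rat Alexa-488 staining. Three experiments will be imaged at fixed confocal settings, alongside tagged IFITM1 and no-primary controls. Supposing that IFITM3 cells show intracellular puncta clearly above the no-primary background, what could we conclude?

Puncta alone would not establish that the IFITM3 C-terminus reaches the surface. At 1 mg/ml, roughly a hundred times a usual labelling concentration, three hours of fluid uptake at 37°C should load endosomes with detectable antibody even without binding. After permeabilisation, this would look just like internalised antibody bound to the tag. The no-primary control contains no rat antibody to take up, and IFITM1 cells take up fluid too, so neither resolves this.

We will therefore lower anti-HA to roughly 1–10 µg/ml and add identically treated untagged cells, plus concentration-matched rat isotype antibody on tagged cells. Only signal clearly exceeding both controls will be read as evidence of surface exposure.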